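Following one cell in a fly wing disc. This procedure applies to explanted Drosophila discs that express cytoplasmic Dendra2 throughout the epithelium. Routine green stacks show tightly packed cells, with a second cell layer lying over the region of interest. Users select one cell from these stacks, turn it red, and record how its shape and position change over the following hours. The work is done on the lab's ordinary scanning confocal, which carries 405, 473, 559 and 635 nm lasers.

Mark the cell by primed conversion. Blue light puts Dendra2 into a state lasting milliseconds, and red light converts that state. At high numerical aperture (NA), this happens mainly at the focus, without added optics. A 405 nm beam would also mark the other layer, even when dimmed.

1. Fit an objective of about NA 1.30. This choice matters greatly, because near NA 1.05 the converted zone is about three times thicker and the advantage is largely lost.
2. Mount the disc with the target about 20 µm from the coverslip, and preferably within 50 µm. The zone thickens from roughly 4 to 8 µm over that range.
3. Measure power at the sample, since software percentages vary between instruments. Set 473 nm to 2–4 µW and 635 nm to 1–2 mW, near 1:500. Do not substitute near-infrared light, which may not confine.
4. Select the fastest scan, about 2 µs per pixel, because slow scanning broadens the zone.
5. Center a 4–5 µm circle in the cell body, shrinking it if it crosses the borders. Scan with both lasers on simultaneously for several seconds to a minute, because the primed state is too brief for alternating frames. Check with 559 nm between bouts.
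6. If the cell is faint, scan longer or repeat in half an hour. Extra blue bleaches Dendra2, and a weak red laser may need several minutes.
7. Collect a z-stack and examine side views, where any red neighbors above or below will show. On spare discs, find the shortest exposure that your time-lapse settings can detect.
8. Let the red protein spread before recording shape. Long processes such as neurites need 2–4 hours.

These thicknesses come from gels, and experience in living tissue is limited to examples in zebrafish neurons. Very narrow disc cells may not be separable, so verify selectivity and compare marked cells' behavior with that of untouched ones.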